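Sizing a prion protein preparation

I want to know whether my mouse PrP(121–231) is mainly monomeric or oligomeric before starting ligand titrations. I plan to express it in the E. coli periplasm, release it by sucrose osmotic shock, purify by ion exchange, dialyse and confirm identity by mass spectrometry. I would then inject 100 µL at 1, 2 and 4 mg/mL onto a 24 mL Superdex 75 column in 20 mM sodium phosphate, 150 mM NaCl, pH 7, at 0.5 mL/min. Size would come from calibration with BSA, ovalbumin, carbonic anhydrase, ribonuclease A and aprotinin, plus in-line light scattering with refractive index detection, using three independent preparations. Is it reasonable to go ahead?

Mouse PrP(121–231) is a folded domain of roughly 13 kDa with one disulfide bond. Periplasmic expression supports formation of that bond, and the construct lacks the flexible N-terminal region responsible for much of the full-length protein's stickiness and metal binding. Periplasmic proteases could trim its ends, but mass spectrometry should reveal that. Aggregates left in the cells or removed by ion exchange do not compromise the answer, because the question concerns the purified material entering the titrations.

Elution position alone could mislead if the protein interacted with the matrix or differed in shape from the standards. The 150 mM salt should suppress most electrostatic retention, and light scattering with refractive index detection gives a mass independent of retention. Loads of 100 to 400 µg should provide adequate signal even for this small protein. Monomer and dimer both fall within the column's useful range, while neutral pH without denaturant avoids the conditions that usually favour its conversion into oligomers.

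Weak oligomers could dissociate as the sample becomes diluted, by roughly five- to tenfold, during the run. However, injections of roughly 75 to 300 µM would still elute at around ten to several tens of micromolar, and appreciable association in that range should appear as a concentration-dependent change in mass or peak shape. The result would apply most directly to those concentrations. Large aggregates could instead lodge on the column, leaving a deceptively clean monomer peak, but the refractive index trace already measures eluted mass, so a loss large enough to overturn a finding of mainly monomer should be evident. That trace also prevents a strongly scattering trace of aggregate from being mistaken for a major population.

The remaining risk of misidentifying the dominant species appears low. Go ahead as planned, with high confidence that the design can distinguish a mainly monomeric preparation from an oligomeric one in this buffer.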